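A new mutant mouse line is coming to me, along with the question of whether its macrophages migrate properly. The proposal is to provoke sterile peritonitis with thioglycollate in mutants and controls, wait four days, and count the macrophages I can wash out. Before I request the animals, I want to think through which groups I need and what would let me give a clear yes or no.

The first instinct is two groups and one count, with a tie taken as normal migration. But that would pass HO-1+/− mice, whose day-4 numbers look fine while their macrophages lag in transwells. How widely this applies to other genotypes is unresolved, so I shouldn't trust a tie in mine.

I'll start with four groups. Everyone gets 1 mL of 4% thioglycollate, and on day 4 each genotype is divided between intraperitoneal PBS and 1.25 µg LPS in 250 µL. Four hours on, I'll count F4/80-positive cells. What matters is whether the mutant decrease differs from the control decrease, tested head to head. Two separate P values won't tell me.

I also need a motility check that is independent of LPS, no matter how the counts look. I'll purify macrophages from the PBS animals by adherence, seed 100,000 live cells per 5 µm insert in serum-free medium with 0.5% BSA, and count the undersides after 18 hours with or without 10 ng/mL MCP-1 below. I'll request enough mice for four groups.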